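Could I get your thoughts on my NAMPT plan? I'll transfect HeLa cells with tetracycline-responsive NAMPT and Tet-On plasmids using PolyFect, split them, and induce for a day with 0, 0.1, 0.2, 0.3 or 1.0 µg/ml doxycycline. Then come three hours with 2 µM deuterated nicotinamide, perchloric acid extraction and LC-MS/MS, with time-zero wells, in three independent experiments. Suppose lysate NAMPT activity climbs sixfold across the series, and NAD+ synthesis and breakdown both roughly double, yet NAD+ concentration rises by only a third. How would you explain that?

Your wells come from one transfection, so PolyFect stress and plasmid burden should largely cancel. Doxycycline does differ, and it can impair mitochondrial translation and shift redox balance. However, a day at 0.1 to 1 µg/ml is a mild exposure, unlikely to double NAD+ turnover. An empty-vector dose series would confirm that.

The lysate assay also differs from the cells, because it measures capacity with ample substrates. Inside cells, NAMPT faces NAD+ feedback and limited PRPP, and NMNAT may become limiting. Transient expression also concentrates the extra enzyme in a subset of cells, where those limits bite harder. This affects how the sixfold gain becomes twofold, but it doesn't undermine the matched rise in synthesis and breakdown.

I would read this as real buffering of NAD+ by consumption. Extra NAMPT raises synthesis, and the pool grows until breakdown catches up. Doubling flux through a pool 1.33 times larger means that fractional turnover rises about 1.5-fold, and the half-life falls by a third. Simple first-order breakdown would have required the pool to double, so consumption is responding more than proportionally. Consumers such as PARPs and sirtuins may be more active, or the free NAD+ they see may rise more than the total does, although your data won't distinguish these.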